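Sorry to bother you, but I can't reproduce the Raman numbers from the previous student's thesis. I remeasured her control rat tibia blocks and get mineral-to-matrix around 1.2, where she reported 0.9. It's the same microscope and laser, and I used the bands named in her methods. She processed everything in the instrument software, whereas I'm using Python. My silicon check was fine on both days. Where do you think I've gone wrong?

You may not have gone wrong anywhere. My best bet is baseline subtraction, since a small change under a weak matrix band can easily shift the ratio by a third.

The quickest test is to run a few of her raw spectra through your script. If you get about 1.2, it's the processing, whereas 0.9 points to the measurement. If her files are gone, put your spectra through the instrument software.

I'd check these in order:

- Her calculation may differ despite using the same bands. Match the baseline method, anchor points and integration limits, and check whether she used heights, areas or fitted peaks. Instrument software often subtracts a local straight line when integrating. If the mineral band is phosphate ν2, watch the matrix shoulder near 393 cm⁻¹, since including it raises the ratio and anchoring the baseline on it lowers it.
- You may be sampling older, more mineralised bone. Match her cortical positions, since tissue near forming surfaces reads lower.
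- The blocks may be oriented differently to the laser polarisation, which particularly affects phosphate ν1 over amide I. Rotate one by 90° and remeasure the same area.
- The intensity correction or objective may differ, so compare the file metadata. Silicon confirms the wavenumber position but says nothing about relative intensities.

If you can't recover her settings, process everything you need to compare through one script, remeasuring her blocks if necessary. Absolute ratios depend on the method, so reproducing her group differences matters more than hitting 0.9.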